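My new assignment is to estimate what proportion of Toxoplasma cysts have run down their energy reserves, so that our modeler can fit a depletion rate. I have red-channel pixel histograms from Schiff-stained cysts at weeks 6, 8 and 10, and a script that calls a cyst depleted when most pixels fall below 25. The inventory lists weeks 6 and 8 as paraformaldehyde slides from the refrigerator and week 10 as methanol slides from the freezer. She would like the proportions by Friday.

Running the script on everything would give her a rate I cannot defend. The last time point is also the only one kept in cold methanol, which lowers periodic acid–Schiff fluorescence. More pixels would slip under 25, and cysts with ample amylopectin could be labeled depleted. Someone may have chosen alcohol to retain carbohydrate, but this polymer is already insoluble in water.

Can I rescale week 10? I have no correction factor, because the dimming is known only qualitatively. A series handled entirely in methanol would still show the direction of change, but mine switches treatment partway through.

On Friday I will send only weeks 6 and 8, after confirming matching storage buffer, staining and exposure, and explain that the full fit must wait. For that I will request a replacement series, all fixed for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS) and refrigerated in PBS at 4 °C. I will stain it together and apply one set of cutoffs. Because aging in buffer is uncharacterized and could also imitate depletion, I will test sibling slides after short and long waits.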